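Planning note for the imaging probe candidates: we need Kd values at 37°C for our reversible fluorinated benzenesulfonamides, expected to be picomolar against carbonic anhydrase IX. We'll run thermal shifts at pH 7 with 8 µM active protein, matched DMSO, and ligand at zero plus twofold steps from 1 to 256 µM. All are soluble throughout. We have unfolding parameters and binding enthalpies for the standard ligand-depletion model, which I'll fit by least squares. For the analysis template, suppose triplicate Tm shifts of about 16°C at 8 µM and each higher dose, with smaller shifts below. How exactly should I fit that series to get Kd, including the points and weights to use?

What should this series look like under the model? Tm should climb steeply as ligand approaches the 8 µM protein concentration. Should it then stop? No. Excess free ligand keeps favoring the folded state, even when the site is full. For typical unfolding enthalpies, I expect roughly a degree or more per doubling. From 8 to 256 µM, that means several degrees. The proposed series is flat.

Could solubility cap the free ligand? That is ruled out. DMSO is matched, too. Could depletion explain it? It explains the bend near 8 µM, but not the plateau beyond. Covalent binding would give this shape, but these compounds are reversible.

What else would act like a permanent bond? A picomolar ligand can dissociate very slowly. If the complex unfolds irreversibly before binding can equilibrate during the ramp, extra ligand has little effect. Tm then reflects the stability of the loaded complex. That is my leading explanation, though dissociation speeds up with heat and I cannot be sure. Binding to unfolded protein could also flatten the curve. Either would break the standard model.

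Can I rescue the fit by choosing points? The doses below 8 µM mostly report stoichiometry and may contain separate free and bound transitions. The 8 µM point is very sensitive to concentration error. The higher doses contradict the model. Which way would they push the answer? At a fixed Tm, the inferred Kd scales with free ligand. Each extra dose with the same 16°C shift therefore makes binding look weaker. The 8 µM point is the saturated point least affected.

Is it good enough to use? Reasoning cannot settle that. It has been found experimentally for such picomolar binders that, when Tm flattens at one equivalent, anchoring there gives consistent estimates. The evidence is narrow and does not prove absolute accuracy.

So I would fix the enthalpies and heat capacity, make the curve pass through the ligand-free Tm and the 8 µM point, and report Kd at 37°C. Doses from 16 to 256 µM are plotted with zero weight. The concentration worry calls for a careful measurement of active protein.

How would I test the result? I would repeat at pH 5, where binding is weaker, with unfolding parameters for that pH. Dividing each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)) gives the intrinsic constant, where pKs and pKz are the pKa values of the sulfonamide and zinc-bound water.

If the two agree within about twofold, the estimate has survived a large change in affinity, and I would use it. If they differ by more, the anchor or an input may be wrong, and I would label that Kd unconfirmed.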